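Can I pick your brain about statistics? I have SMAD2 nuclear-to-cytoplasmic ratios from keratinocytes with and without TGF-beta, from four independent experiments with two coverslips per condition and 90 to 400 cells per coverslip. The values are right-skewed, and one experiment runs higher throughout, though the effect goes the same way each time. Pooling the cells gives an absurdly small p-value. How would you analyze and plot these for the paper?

Use the four experiments as your n, because cells within an experiment aren't independent.

1. Log-transform each cell's ratio to reduce the skew.
2. Average per coverslip, then average the two coverslips, giving one value per condition per experiment.
3. Run a two-tailed paired t-test on those four pairs. Pairing handles the high experiment, so keep it.
4. Back-transform the mean difference and its 95% confidence interval to report a fold change.
5. Draw a SuperPlot on a log axis, with faint cells colored by experiment and the paired means overlaid and connected.

A mixed model also works, but adds little with this balanced design. Avoid the Wilcoxon test, since four pairs can never give a two-sided p below 0.125.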